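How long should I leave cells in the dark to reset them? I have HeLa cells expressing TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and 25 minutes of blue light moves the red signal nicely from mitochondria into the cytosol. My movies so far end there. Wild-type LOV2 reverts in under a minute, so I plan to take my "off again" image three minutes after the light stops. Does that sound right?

Best answer: Your cytosol may still be bright. Plain TOM20-LOV2 tends to aggregate, so it can release well and recapture poorly, however quickly LOV2 reverts. Insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, expect only about half your cells to recover, so record at least double. Allow roughly half an hour of darkness, then divide each cell's bleach-corrected cytosolic fall by its light-induced rise. Call it reset only if that ratio approaches one and cargo is back on mitochondria. Evidence beyond one cell line is lacking, so pilot your full exposure.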